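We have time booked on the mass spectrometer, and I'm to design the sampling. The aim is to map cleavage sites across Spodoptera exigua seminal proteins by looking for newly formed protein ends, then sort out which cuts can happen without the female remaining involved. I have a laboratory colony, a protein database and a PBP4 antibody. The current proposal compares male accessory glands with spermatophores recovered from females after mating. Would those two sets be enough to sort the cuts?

They wouldn't. A spermatophore recovered from a female has formed against her tissues and secretions, so a new protein end could be the work of either sex. I need a third set, and this species offers one: a male whose partner is removed five minutes into copulation finishes his spermatophore outside her. That material is known to suit immunoblotting. Its use for proteome-wide work isn't established, so I'll treat the mass spectrometry as a trial and check it with a blot.

1. I'll set up more pairs than I need and note when each one couples.
2. At five minutes, I'll gently remove the female from each pair assigned to the third set.
3. I'll keep those males alive, watch them, and collect each spermatophore only when it is complete. Taking it at separation would defeat the purpose.
4. I'll let the other pairs mate to the end and dissect those females.
5. I'll freeze both kinds at one shared interval after the start of coupling, late enough for both to be finished. Cleavage progresses with time, so unequal ages could pass for a female effect.
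6. I'll take accessory glands from virgin males to represent the proteins before transfer. The external spermatophores can't play that part, because PBP4 is cleaved even in them.
7. I'll extract everything identically and blot a portion of each set for PBP4, side by side, before submitting the rest.

A cut that is absent from the glands and present in the external spermatophores is a candidate for processing that proceeds without her staying. For PBP4 a male protease is the likely cause, but five minutes of coupling might pass on female material that provides or activates the enzyme. I'll therefore label such cuts as not needing her continued presence, and add the third set to the proposal today.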